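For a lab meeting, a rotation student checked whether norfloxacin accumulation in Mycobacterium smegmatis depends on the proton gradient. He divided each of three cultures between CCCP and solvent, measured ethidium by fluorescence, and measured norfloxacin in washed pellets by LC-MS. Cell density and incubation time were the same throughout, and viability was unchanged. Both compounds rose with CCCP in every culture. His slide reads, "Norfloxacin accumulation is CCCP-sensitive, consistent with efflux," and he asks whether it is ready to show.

Different compounds can respond differently to the same dose of CCCP, so ethidium cannot stand in for a drug. That matters when the dye rises and the drug stays flat. Such a null can tempt people to dismiss proton-driven pumps, and resolving it takes transporter knockdowns, live and fixed cells, and complementation.

Here, norfloxacin itself rose. There is no null to explain, and the ordinary reading holds. He does not need the genetic work to support the sentence on his slide.

He should finish the analysis as usual. After normalizing the signals to the internal standard, he should divide each pellet signal by the product of the initial medium signal and optical density. He can then divide the CCCP value by the solvent value for each culture and plot all three ratios, with ethidium in a separate panel.

The wording is suitably modest. CCCP disturbs cellular energetics broadly, so the result neither identifies a transporter nor proves direct transport, and he claims neither. The slide is ready.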